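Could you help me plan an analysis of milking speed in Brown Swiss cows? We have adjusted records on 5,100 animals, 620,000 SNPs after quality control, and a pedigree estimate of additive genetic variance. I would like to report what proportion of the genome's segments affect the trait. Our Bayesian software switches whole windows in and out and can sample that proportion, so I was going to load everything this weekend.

That run could tell you that almost every window affects milking speed even if few do. Dense windows probably offer enough SNPs to fit residual noise, and several chains can agree on the inflated answer. Separate variances for each window will not rescue it. Exclusion and a tiny variance then do the same job, so the proportion, P, barely leaves its starting value.

Estimate P on a thinned panel, then fix it for the full analysis. The causal loci stay put whichever markers you use.

1. Define W windows of about 1 Mb and keep about 50,000 evenly spaced SNPs.
2. Within an included window containing m SNPs, give each an inclusion probability of min(1, k/m), with k = 10.
3. Use one common effect variance with prior mean Va/(H × P₀ × W × k). Here Va is your additive variance, H is mean heterozygosity and P₀ is the starting proportion.
4. Run chains from 0.04 and 0.4. At each iteration, draw P from Beta(1 + w, 1 + W − w), where w counts the included windows.
5. Distrust estimates that track their starts or approach one, since even the thinned panel can inflate P. Simulate traits with known P on your cows' genotypes. If recovery fails, thin further or report results over a range of assumed values.
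6. Fix P at the pilot's posterior mean and fit all 620,000 SNPs in the same windows. Set k = 2 and recalculate the variance prior. Window-specific variances are now acceptable.
7. Repeat at the pilot's credible limits. If you narrow the windows, rescale P so that P × W stays roughly constant.

Take the fifth step seriously. The support is limited to simulations of each stage separately, and recovery is untested for real traits, rare variants and major genes. Your sampler may also behave differently.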